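To gauge the activity of white blood cells, researchers stimulate blood chemically and record the light it emits. Several mammals peak within fifteen minutes, but horse blood takes nearly an hour, for unknown reasons that may include protocol differences. A borrowed half-hour window makes a slow response look weak. Any borrowed stopping point risks the same confusion.

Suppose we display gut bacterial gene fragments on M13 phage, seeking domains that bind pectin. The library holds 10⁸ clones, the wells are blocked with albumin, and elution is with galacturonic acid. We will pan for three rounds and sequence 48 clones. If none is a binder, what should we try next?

This plan also inspects a rising signal at a customary moment, when something climbing slowly can pass for nothing at all. Rounds correspond to minutes, and a binder's share of the pool to the light. Discarding the library could mean discarding binders still on their way up.

With T7 phage on glycan-coated wells, limited evidence puts net enrichment at only about 15-fold per round. A clone starting at one in 10⁸ then needs six or more rounds to reach 10%. M13 may differ, so measure its rate: dilute a known binder into insertless phage, down to one in 10⁸, and follow it by PCR of picked clones. Meanwhile, carry the library on towards eight rounds, archiving each and sequencing inserts that recur.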